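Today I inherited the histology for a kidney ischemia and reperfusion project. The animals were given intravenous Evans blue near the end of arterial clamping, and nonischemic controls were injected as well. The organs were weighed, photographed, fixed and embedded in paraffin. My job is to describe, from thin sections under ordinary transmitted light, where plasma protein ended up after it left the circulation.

The natural approach is to look for blue tubules, but it can miss nearly all the leak. An intensely blue organ can yield sections in which only the vessels and their red cells keep visible color. Skipping the counterstain will not help. Perhaps the light path is too short, or processing removes dye, but neither explanation has been tested.

So I need to detect the albumin itself. I will start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C, followed by peroxidase-conjugated secondary at 1:400 for 50 minutes, DAB for five minutes and hematoxylin for one. Because heme also develops DAB, I must quench beforehand and run injured slides without primary and with DAB alone.

Zone by zone, I will tally the share of tubules showing brown lumens or diffuse brown cytoplasm, leaving out vessels and tiny uptake droplets.

The dye still gives me overall leak in the photographs and, on unstained slides, the whereabouts of blood that entered after unclamping. Its failure in tubules rests on little evidence, so I will examine a few serial pairs first.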